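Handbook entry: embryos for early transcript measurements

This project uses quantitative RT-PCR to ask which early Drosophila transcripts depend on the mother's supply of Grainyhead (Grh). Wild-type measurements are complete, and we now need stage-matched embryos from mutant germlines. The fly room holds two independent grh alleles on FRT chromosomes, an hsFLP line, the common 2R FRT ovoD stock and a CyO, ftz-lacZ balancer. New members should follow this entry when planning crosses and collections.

Embryos lacking a maternal product arise when mitotic recombination makes homozygous mutant germ cells in a heterozygous mother. Normally ovoD blocks egg production by the other germ cells. However, the common 2R ovoD chromosome is lethal over grh alleles, so the mothers you need never emerge, however many vials you set up. The transgene probably disrupts grh, although this has not been mapped. Use GFP to identify clones instead.

1. Obtain FRT42D ubi-GFP to pair with FRT42D grh. The marker must be maternally expressed and share the mutation's arm and FRT.
2. Cross hsFLP; FRT42D grh/CyO virgins to the GFP males to bring the components together.
3. Heat-shock the larvae to induce recombination. Start with 37°C for one to two hours on two consecutive days.
4. Collect straight-winged virgins, since these carry grh over GFP.
5. Mate them to males without GFP, so that fluorescence comes only from the mother. Wild-type fathers test maternal loss alone. Heterozygous grh fathers also remove zygotic function from half the clone-derived embryos.
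6. Hand-pick GFP-negative embryos before lysis or fixation, calibrating against GFP and non-GFP stocks. Heterozygous germlines load GFP into every egg, so dark embryos come from mutant clones.
7. Check that mothers given no heat shock lay essentially only fluorescent eggs. Otherwise, darkness does not reliably identify clones.
8. Run a pilot, because nonrecombinant germlines keep laying and usable embryos are scarce. The number to screen is target ÷ (GFP-negative fraction × fraction recovered at the right stage).
9. Validate any zygotic marker on fixed clone-derived embryos. Half should stain when fathers carry CyO, ftz-lacZ, but this reporter may go undetected without maternal grh. If too few stain, validate another marker or record zygotic genotype as unknown.
10. Repeat with the independent allele and with deficiency-bearing fathers to test for second-site effects. Paternal tests alone cannot exclude linked maternal-effect mutations.
11. Compare closely staged samples and report their range, since age and zygotic genotype may both affect expression.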